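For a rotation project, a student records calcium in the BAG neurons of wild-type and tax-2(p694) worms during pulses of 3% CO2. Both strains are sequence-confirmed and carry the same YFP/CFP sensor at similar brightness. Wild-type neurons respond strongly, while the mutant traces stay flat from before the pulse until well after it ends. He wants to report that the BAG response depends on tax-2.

**Question 1. When can an allele like p694 give the wrong answer about whether a gene is needed?**

It can mislead when some response survives and is taken to be independent of the gene. The p694 deletion affects the promoter, so it need not remove all function from every neuron. In AFD, the late CO2 rise is enhanced in p694 even though it is missing in a null. Interpreting such a surviving signal requires imaging the null too, with each phase scored separately.

**Question 2. Does that difficulty arise in these recordings?**

It does not, because the mutant traces are flat throughout. There is no surviving signal to misinterpret. The flatness is in the time course itself, so it cannot come from averaging a dip with a rise, and the similar brightness gives no reason to blame a faint sensor. Whether p694 removes all TAX-2 from BAG or only most of it, the loss is enough to abolish the response. He can answer his question with the strains he has.

**Question 3. How should he finish the analysis, and what can he say?**

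He should make the ordinary comparison. First, he chooses a baseline window just before the pulse and a response window covering the wild-type rise. Next, he averages the YFP/CFP ratio in those windows to obtain R0 and Rf, and calculates (Rf − R0)/R0 for each animal. He then compares genotypes recorded at matching settings, ideally with roughly 10–20 animals each over several days. Mock gas switches show the size of switching artifacts and noise, which a normal response should clearly exceed.

He can then report that the BAG response to CO2 depends on tax-2. A further claim that the gene acts within BAG itself would call for cell-specific rescue, as it would with any mutation carried by the whole animal.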